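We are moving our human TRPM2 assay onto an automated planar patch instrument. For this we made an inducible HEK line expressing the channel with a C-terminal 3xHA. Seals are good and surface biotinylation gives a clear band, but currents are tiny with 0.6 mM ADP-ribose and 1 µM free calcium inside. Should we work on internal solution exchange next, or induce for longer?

Fix the construct first. Whatever the recording platform, that triple tag leaves human TRPM2 at the surface with much reduced ADP-ribose currents and almost no H2O2 response. Longer induction would only supply more impaired channels.

Mutate the plasmid so translation terminates immediately after HA repeat one, then sequence it. Expect substantial recovery, although few recordings support this so far. Before rebuilding the line, transiently express the shortened and untagged versions and include mock cells. Compare peak current per picofarad on your instrument at 0.2 and 0.6 mM ADP-ribose, keeping internal calcium constant.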